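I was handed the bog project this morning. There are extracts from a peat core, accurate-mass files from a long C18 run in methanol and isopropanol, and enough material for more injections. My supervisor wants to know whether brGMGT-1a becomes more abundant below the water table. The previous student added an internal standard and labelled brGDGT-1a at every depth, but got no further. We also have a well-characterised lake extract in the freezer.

I need to decide where to look. My instinct says early, since bridged isoprenoids run ahead on C18, but that order cannot be carried over to branched lipids. The better starting guess is two humps just behind the labelled peak, some 0.4 and 0.7 minutes later. An early window could give me an empty depth profile for no good reason.

I'll pull out 1019.994 at 3 ppm, begin on the brGDGT-1a tail, and then go through the whole chromatogram. That last part matters because the timing is based on marine material and one method. Peat could split differently.

Mass alone won't exclude brGDGT-1b, so each candidate needs a fragment spectrum showing that whole-chain loss is suppressed. If the lake extract contains brGMGTs, I'll run it in both separation modes to check the assignments and get our own offsets.

For the profile, I'll add up the confirmed peaks across their protonated, ammonium and sodium forms, then normalise to the internal standard and peat mass. That will let me compare depths.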